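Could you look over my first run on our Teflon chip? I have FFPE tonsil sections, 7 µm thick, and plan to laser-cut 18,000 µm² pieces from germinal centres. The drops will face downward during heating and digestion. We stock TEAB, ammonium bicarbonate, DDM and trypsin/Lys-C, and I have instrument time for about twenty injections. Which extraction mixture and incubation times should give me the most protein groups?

Start with 25 mM TEAB in water and leave the DDM out. Detergent earns its place in plastic tubes by limiting adsorption, but a drop hanging from Teflon probably loses little that way. Expect even a small addition to lower your count, and larger additions to lower it further. Choose TEAB over ammonium bicarbonate, as it may give around a tenth more protein groups.

This advice rests on limited evidence, and not every laboratory sees the same pattern. Use your twenty injections to check it in tonsil.

1. Allocate five matched pieces each to no DDM, 0.02% and 0.1%, all in 25 mM TEAB. Spend the remaining injections on reagent and empty-membrane blanks.
2. Dispense 13 µL over each piece. If you collect into the drops, make them 15 µL and complete the cutting within 40 minutes.
3. Place the chip face down on a prechilled 96-well plate, whose wells will become humid enough to slow evaporation.
4. Set the assembly on a 90 °C block for 40 minutes, leaving the lid off. Allow five minutes to cool, and check that the drops still hang and have lost only around 1 µL.
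5. Introduce 2.5 µL of trypsin/Lys-C at 10 ng/µL and digest, inverted again, for one hour at 37 °C. Moving this step onto the tip could halve your identifications.
6. Finish with 1 µL of 10% formic acid and transfer to conditioned C18 tips at 800 × g for one minute.
7. Search each condition on its own, with no fixed cysteine alkylation, so that matching between runs cannot blur the differences.

Judge the conditions by protein and peptide counts, coefficients of variation and missed cleavages, remembering that blanks can show several hundred groups. Keep the plain buffer unless DDM clearly improves your own results.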